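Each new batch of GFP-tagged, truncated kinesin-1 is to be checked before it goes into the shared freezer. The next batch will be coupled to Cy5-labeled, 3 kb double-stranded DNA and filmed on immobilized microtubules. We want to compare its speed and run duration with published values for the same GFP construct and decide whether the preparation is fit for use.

The published values describe a motor without DNA. Trailing DNA of this length makes one truncated kinesin-1 run about half again as long, by a rough estimate, so a poor batch could pass on its conjugate's duration.

1. Match the published buffer and temperature, and include unconjugated motor from the batch. This supplies the comparable population.
2. Choose movie lengths, illumination and microtubules that can capture twice the published mean, so that long runs are not cut short.
3. Film GFP and Cy5 in about three independent chambers, and sort runs by Cy5 signal. Both groups then experience identical conditions.
4. Fit both groups with the same minimum duration, because unequal cutoffs can distort the comparison.
5. Bootstrap the conjugate-to-bare ratio of fitted means to see how well it is known. Add runs if the interval is broad.
6. Record both durations unless the ratio is tightly around 1, since anyone measuring force effects will need each reference.

Accept or reject the batch by comparing its DNA-free runs with the published values.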